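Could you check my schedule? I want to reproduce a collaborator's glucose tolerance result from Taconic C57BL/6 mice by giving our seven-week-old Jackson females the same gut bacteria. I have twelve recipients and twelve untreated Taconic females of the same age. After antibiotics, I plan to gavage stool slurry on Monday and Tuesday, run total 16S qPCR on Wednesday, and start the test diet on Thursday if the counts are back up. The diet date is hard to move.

With Thursday fixed, co-house instead. Antibiotic-treated Jackson females have Taconic-like stool after one day of living with a donor, but need about a week after gavage. Your diet would begin on an incomplete community, and Wednesday's qPCR would not warn you, because total load recovers within a day of dosing.

1. Give ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, then plain water for one.
2. Put each recipient with one Taconic female in a fresh cage with autoclaved bedding, food and water.
3. Leave the pairs together, since persistence after separation or beyond two weeks isn't established.

Beforehand, follow a few pairs for four weeks, sampling on your intended diet and glucose test days. Use 16S sequencing to compare donor-specific and native variants with untreated mice from both colonies. Any reverse transfer needs its own pilot, because gavage can fail outright one way and you cannot count on co-housing to rescue it.

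If you keep the gavage, postpone the diet until at least a week after dosing and verify composition first.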